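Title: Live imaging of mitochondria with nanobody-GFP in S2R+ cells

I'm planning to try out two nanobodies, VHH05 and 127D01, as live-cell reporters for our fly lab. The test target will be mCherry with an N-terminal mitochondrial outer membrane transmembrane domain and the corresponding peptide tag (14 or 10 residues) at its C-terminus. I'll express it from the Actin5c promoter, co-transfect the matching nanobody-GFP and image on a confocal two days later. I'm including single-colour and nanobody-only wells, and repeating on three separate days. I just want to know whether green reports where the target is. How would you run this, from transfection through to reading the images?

Run it as planned, and score whether green follows red.

1. Seed S2R+ cells to roughly 60–70% confluence and transfect with Effectene or your usual reagent. Start near 1:1 target to nanobody DNA, with a second well at 3:1, since excess nanobody adds diffuse background. Include a mismatched nanobody and tag pair.
2. After two days at 25°C, replate on concanavalin A-coated glass and allow about an hour for spreading.
3. Scan sequentially at 488 and 561 nm without saturating, using the single-colour wells to check bleed-through.
4. Choose roughly 20–30 moderately expressing cells per condition each day. Compare line profiles and per-cell Pearson correlations, treating days as replicates.

Success is green outlining the red mitochondria with matched pairs, while staying diffuse through the cytoplasm and nucleus in nanobody-only and mismatched wells.

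Could the tag misdirect the target? That is unlikely, because targeting comes from the N-terminal anchor and the short peptide sits beyond mCherry, facing the cytosol. Besides, mCherry shows where the target actually is, so the overlap answers your question wherever it lands.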